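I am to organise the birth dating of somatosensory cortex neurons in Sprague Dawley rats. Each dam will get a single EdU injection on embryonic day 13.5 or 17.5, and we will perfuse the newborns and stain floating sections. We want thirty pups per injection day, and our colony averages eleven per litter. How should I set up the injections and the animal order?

The injection takes seconds, but the embryos then carry the label for days, and I need them alive at the end. Whenever a measurement relies on living material outlasting a treatment, harm has time to accumulate. A dose borrowed from a short experiment gives no assurance about that.

I am reminded of juvenile liver flukes given hydroxyurea to pause cell division. After a long, heavy treatment, dividing cells remain scarce days after the drug is removed, possibly because they have died.

My supposedly harmless step is the labelling, and what I stand to lose is embryos. If I copied the familiar 50 mg/kg from short-survival protocols and counted on eleven pups each, I could run short and blame the breeding.

The usable range has to come from experience with rats. A single EdU dose above roughly 25 mg/kg can shrink litters, probably by damaging cells as they go on dividing, whereas 10 to 25 mg/kg affects litters little and marks neurons clearly. So I will start at 25 mg/kg, stagger the orders, and compare the first births with colony records. If the signal is faint, I will improve the detection reaction first. If litters are small and the signal is strong, I will move toward 10 mg/kg before buying more dams.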